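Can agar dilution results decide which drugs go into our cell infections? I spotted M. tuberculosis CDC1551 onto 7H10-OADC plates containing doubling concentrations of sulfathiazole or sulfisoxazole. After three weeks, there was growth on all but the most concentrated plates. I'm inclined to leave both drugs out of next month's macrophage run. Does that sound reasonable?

Retest first. Your agar lacks vitamin B12, which macrophages apparently provide. CDC1551 has defective MetH, and B12 represses its remaining methionine synthase, MetE, probably trapping folate and sharply increasing sulfonamide susceptibility.

Pour three series: plain, with 1 µM cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine. Keep them dark and titrate the B12, since agar may need a different amount. Spot MetH-intact H37Rv alongside, and require growth on every drug-free control. A large MIC drop confined to CDC1551 and persisting with methionine supports this explanation. Confirm in macrophages with both strains before generalizing.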